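A virologist would naturally assume that cells infected with a fluorescent reporter virus glow. But I've been reading that when the virus fuses and kills cells, they lose fluorescence, sometimes while still attached. The most advanced infections then score as uninfected, unless someone looks for clustered nuclei.

Axons offer something similar. After growth factor withdrawal, the drug jasplakinolide preserves the regular spacing of the scaffold protein spectrin in most places, yet empties some stretches of it, for unknown reasons. Scoring only stained stretches flatters the drug, whereas a tubulin stain reveals the whole axon. Both measurements omit whatever has changed enough to lose its signal.

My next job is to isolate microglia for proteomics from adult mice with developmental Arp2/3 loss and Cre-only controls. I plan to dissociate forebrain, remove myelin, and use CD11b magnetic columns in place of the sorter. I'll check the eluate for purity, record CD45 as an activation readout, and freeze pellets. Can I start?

Again, one signal decides what gets measured, and the perturbation could suppress it. Bead binding corresponds to the glow or the spectrin stain, and the flow-through to everything unscored. I could get a pure eluate with a deceptively normal proteome. Unlike an image, discarded liquid can't be rescored, so my check must come first.

These microglia can be reactive yet stay CD45-low, dividing into CD11b-high and markedly CD11b-low populations by an unknown mechanism. So I shouldn't count on CD45 to report activation. Whether beads miss the dim cells is only my suspicion. I'll pilot the column, keep input, eluate and flow-through, and count live CD45-low singlets lacking CD3, CD19, Ly6C and Ly6G in each. If mutants lose disproportionately more to the flow-through, I'll switch to flow sorting and collect both CD11b populations.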